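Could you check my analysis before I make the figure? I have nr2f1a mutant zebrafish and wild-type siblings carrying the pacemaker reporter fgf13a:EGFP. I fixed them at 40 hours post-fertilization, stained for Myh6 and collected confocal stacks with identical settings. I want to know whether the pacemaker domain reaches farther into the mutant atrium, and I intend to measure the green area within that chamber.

Green area records every cell expressing the reporter, which can include epicardial cells. These can imitate pacemaker expansion when they accumulate on and within the atrial wall, as in nr2f1a;isl1 larvae at four days. Your embryos were fixed at 40 hours, before epicardium covers the heart, so that source is absent. Go ahead as planned. Outline the venous green domain within the atrium using one threshold, blind to genotype, and compare areas with each embryo as a replicate. Read a larger area as an enlarged pacemaker domain.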